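Growth rescue is meant to reveal which residues an enzyme needs: a mutant lacking one should fail to support bacteria that depend on it. But E. coli needs so little biotin that a crippled biotin-synthesis enzyme, when overproduced, can meet the demand. An important residue then looks unnecessary.

Digestion with Eco72I is meant to reveal DNA methylation, which blocks cutting. With just one strand methylated, however, a substantial share is cut overnight, for reasons unknown. Both tests mislead when an impeded process is assumed to have stopped.

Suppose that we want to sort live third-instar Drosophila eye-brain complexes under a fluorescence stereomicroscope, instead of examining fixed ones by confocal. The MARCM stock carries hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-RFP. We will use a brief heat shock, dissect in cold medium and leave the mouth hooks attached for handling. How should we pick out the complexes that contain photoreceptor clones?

Sorting by fluorescence presumes that repressed tissue gives no signal. Wherever some activity survives, negatives can pass as positives.

| Case | Intended block | What gets through |
|---|---|---|
| Biotin enzyme | Active-site mutation | Growth |
| Eco72I | Methylation of one strand | Cutting |
| MARCM | Gal80 | Reporter outside clones |

Here we would risk collecting clone-free complexes. The match is one of logic only, so lowering expression, which helps with the biotin enzyme, is not an established remedy.

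With the GFP version of this reporter, Bolwig's nerve, the larval optic nerve, is labeled despite Tub-Gal80. Its escape is unexplained, and you should suspect it with RFP too. First examine unshocked larvae of the full genotype on the sorting microscope, looking for one bundle running from near the mouth hooks through the optic stalk into the brain. Disregard that bundle when sorting. Select complexes with red cell bodies in the eye disc, where the nerve has none, and check doubtful ones at higher magnification.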